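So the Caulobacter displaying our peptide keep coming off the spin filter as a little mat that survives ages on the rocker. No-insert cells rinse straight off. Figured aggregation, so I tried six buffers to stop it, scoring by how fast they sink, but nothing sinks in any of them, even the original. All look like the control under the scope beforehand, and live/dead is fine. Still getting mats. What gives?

My best bet is that the filter is making the mat. Spinning packs the cells together, and your peptide may hold them once they touch, even though they never clump in suspension. Your settling screen would miss that, so those six buffers are still effectively untested.

The other main possibility is that the peptide binds the membrane. To separate the two, pellet equal numbers of peptide and no-insert cells in ordinary tubes at the same force and time, add buffer and rock. A peptide pellet that stays intact points to cohesion between cells. If it disperses, suspect membrane binding or the cake being spun dry, and try another membrane material, such as regenerated cellulose, or stop while some liquid remains.

Then rerun the buffers using whichever spin reproduces the problem. Rock for ten minutes and read the OD600 of the released cells as a fraction of the input. Include higher salt and a little Tween 20, around 0.05%, to probe charge and hydrophobic contacts, checking viability because Caulobacter tolerates salt poorly.

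If you just need washed cells, load fewer, spin more gently and pipette between short spins. Failing that, dialysis exchanges the buffer without packing them at all.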